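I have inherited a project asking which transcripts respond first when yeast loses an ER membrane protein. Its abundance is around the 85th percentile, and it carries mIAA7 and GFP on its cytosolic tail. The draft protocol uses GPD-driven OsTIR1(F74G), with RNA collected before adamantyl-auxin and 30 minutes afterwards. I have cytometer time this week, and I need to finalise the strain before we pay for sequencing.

My gene list will only be as good as the contrast between those two samples. If the protein is already partly gone, my controls may have adapted. If much survives treatment, I will miss responses. GPD, the very strong TDH3 promoter, can cause both problems, so I will rebuild with ADH1. Its moderate output is sufficient, and roughly 90% loss in half an hour is realistic at this abundance.

Before collecting RNA, I will run a two-hour time course with 0.5 µM adamantyl-auxin. I need untagged cells for background, B, and tagged cells lacking receptor for the reference, N. From my signal F, I will calculate pretreatment loss as 1 − (F(0) − B)/(N − B) and the surviving fraction as (F(30) − B)/(F(0) − B).

I cannot predict how much GPD would hurt this particular protein, since the evidence is narrow, so I will measure the old strain alongside. If ADH1 stalls above 10%, I will try weak RNR1 too. We will sequence whichever strain leaves least protein at 30 minutes with acceptable pretreatment loss.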